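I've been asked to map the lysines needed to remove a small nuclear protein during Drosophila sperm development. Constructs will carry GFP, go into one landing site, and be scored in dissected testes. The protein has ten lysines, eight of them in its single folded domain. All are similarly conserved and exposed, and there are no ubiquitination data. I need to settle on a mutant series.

Halving the list repeatedly looks economical. But that sort of search trusts every negative group, and a group can be negative because its members interfere with one another. One mistaken branch then spoils all the later rounds.

My first group would be the eight lysines in the fold. If seven arginines weakened it, the protein might be lost despite a protective eighth, and I'd pursue the two outside. Keeping the charge doesn't guarantee a harmless change. This is just a suspicion for flies, but in a plant linker histone a whole-domain mutant can clear normally when one of its substitutions alone persists. Destabilization is the suggested reason, without proof.

A negative block therefore wouldn't let me cross off the domain. With only ten candidates and nothing to rank them by, I'll make ten single lysine-to-arginine mutants. I'll measure each against wild type in younger cells, before removal begins, and distrust disappearance in any that start faint. Then I'll count retaining cells at a matched later stage. If every single fails, I'll try small combinations to look for redundancy.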